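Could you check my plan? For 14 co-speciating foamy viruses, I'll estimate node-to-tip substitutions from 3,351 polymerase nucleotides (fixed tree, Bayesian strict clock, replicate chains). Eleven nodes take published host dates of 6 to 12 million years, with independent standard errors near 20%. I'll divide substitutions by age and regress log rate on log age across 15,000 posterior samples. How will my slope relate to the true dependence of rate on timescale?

Let's follow a polymerase gene down one lineage. It is copied, sits latent, passes to another animal and occasionally fixes a substitution. Some sites change repeatedly, hiding earlier changes, which can make older comparisons look slower. Over 6 to 12 million years, with a reasonable substitution model, we expect little extra loss at the older nodes. But the gene only experiences the true elapsed time, whereas we divide its substitutions by an estimate of that time.

Now we write our axes: x is log estimated age, and y is log substitutions minus that same x. If a date is too old, its point moves right and down by equal amounts. If it is too young, the point moves left and up. Dating error alone therefore draws a line of slope −1.

How much does that matter? Ages spread evenly over a twofold range have a standard deviation of roughly 0.2 in natural logs, and our 20% errors are also about 0.2. If the true slope is b, we expect approximately R(1 + b) − 1, where R is the fraction of variance in our log ages that is real. With comparable signal and noise, R is roughly one half, so a perfectly constant rate gives about −0.5. If the published spread is itself mostly error, we get closer to −1. Drawing ages afresh for each posterior sample adds more noise, and 15,000 samples simply repeat the bias across the same eleven nodes.

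So our slope will be pulled substantially towards −1, probably suggesting a rate decline even if none exists. We should model substitutions against latent true ages, including the dating errors and shared branches, and compare our result with constant-rate simulations passed through the same pipeline. Even then, this narrow window will say little, so we need calibrations spanning orders of magnitude to estimate the dependence usefully.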